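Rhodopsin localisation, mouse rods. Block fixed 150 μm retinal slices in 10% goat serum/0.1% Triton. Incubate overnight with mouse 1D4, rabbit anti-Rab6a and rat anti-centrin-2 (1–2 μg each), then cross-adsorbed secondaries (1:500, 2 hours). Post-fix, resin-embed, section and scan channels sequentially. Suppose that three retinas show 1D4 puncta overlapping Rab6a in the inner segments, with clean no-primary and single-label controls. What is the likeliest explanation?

Rhodopsin is made in the inner segment ER, passes through the Golgi and leaves in carriers bound for the cilium. Fixation catches a small fraction on that route, including in the trans-Golgi membranes where Rab6a resides.

Could 1D4 be sticking to those membranes without rhodopsin? Your no-primary control would miss that, but it would require an off-target signal rivalling that of a very abundant protein known to pass through there. Since 1D4 recognises a defined C-terminal rhodopsin epitope with high specificity, this is unlikely. Your clean controls also argue against endogenous mouse IgG, secondary cross-reaction and bleed-through.

Some antibody will be consumed by outer segments or fail to reach the slice centre, and embedding may cost some fluorescence. These losses would mainly hide puncta. At imaging, neighbouring structures can merge, but sectioning reduces that overlap, and it mostly limits how precisely you can assign the compartment.

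The likeliest explanation is real, newly synthesised rhodopsin passing through Rab6a-positive Golgi or trans-Golgi membranes, and possibly post-Golgi carriers, on its way to the outer segment. The overlap places both proteins in the same or closely adjacent membranes, without establishing that they bind or that transport requires Rab6a.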